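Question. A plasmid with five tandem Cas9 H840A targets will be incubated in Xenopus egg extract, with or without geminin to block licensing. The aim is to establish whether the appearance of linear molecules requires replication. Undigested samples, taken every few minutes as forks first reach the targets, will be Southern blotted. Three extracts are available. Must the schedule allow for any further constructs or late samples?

Model answer. The damaging treatment is applied at one high level, and heavy damage can erase an outcome that depends on recovery. Thus a large ultraviolet dose can hide bacterial mutagenesis, probably by killing the would-be mutants. Likewise, five tandem Cas9 targets leave repair synthesis undetectable where one target permits it, probably because the nickase fails to let go.

Repair may well be suppressed here, but that misleads only when the conclusion rests on repair. Linear molecules arise at collapse, before repair begins. Failure to mend them can neither prevent their appearance nor make replication necessary for it.

No additions are needed. Keep the five targets, whose efficient collapse makes the linear band easier to see. Run paired reactions in each extract, sample early, and compare that band with and without geminin.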